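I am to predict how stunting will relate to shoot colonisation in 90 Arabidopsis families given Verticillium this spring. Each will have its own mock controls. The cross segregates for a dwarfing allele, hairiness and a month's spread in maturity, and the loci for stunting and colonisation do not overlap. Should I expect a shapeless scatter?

Dwarfing is the obvious worry, but dividing by each family's control height compensates for it.

What bothers me is that the families differ in another trait that could reach both scores. Scores carry such passengers unnoticed. In learning tasks, people with strong habits keep choosing a formerly rewarded option and get counted as explorers. My equivalent of habit is developmental speed. Slow families in this system tend to be more stunted and less colonised, so predicting independence would hide a risk in selecting by appearance.

Separate loci cannot rule out this indirect link. I expect a loose positive correlation, around 0.3, between relative height and colonisation, probably arising largely through timing. I will record days to maturity in the mocks, plate shoot tips at first fruit maturity, and multiply maturity's correlations with the two scores. That product, rather than zero, will be my prediction.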